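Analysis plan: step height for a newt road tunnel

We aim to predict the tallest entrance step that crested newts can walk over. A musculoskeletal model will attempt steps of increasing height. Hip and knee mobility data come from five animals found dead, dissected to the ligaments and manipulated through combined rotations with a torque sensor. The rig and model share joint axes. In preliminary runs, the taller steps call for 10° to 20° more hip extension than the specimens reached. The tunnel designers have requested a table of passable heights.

The predicted height depends on which climbing gaits we exclude, so we will assess the joint limits first. Simply failing every gait outside the cadaver range could label usable steps impassable. Living amphibians can exceed such ranges by roughly the amount in question during level walking. This is not well documented across species, and we will not adopt a fixed correction.

1. We will record each specimen's rotational endpoints together with the other two angles. Endpoints will be compared as well as excursions, since equally wide ranges can be offset.

2. We will review sample density and final torques around the poses needed for taller steps. Where tissue permits, we will retest at greater torque and omit trials showing slackening or tears.

3. We will measure each disputed pose's distance from the data as the minimum of arccos((trace(AᵀB) − 1)/2), where A is its rotation matrix and B ranges over the sampled poses.

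4. We will compare those distances with each cadaver's excess over the other four. Chance alone gives a new newt a one-in-six probability of exceeding our maximum in a given direction. This step cannot expose margins missed in every specimen.

5. We will record living newts crossing steps, with biplanar X-ray video if available, and compare bone poses across the full stride. These recordings will take precedence over the cadaver limits, including in how rotations combine.

6. We will repeat the height series using the measured limits and several wider sets informed by steps 2, 4 and 5. Gaits requiring interpenetration, disarticulation or rotations far beyond plausible variation will be rejected in every run.

The table will show predictions under both measured and widened limits. Heights needing an excess comparable to specimen variation will be marked as not excluded, with the excess stated in degrees. We will describe them as passable only after confirmation in living newts.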